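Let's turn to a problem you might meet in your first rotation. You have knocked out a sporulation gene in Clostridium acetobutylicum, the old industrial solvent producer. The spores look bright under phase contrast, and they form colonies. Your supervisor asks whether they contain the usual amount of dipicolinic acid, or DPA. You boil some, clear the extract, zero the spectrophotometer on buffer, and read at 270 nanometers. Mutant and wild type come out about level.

Can you tell your supervisor that DPA is normal? You can't yet, because the instrument also sees proteins and nucleotides. Spores with next to no DPA can give a big reading without ever being boiled. Read the tube ten times and you will simply reproduce the error.

So here is the habit I want you to keep: every preparation gets its own unboiled control. Grow about three independent batches per strain, since the background changes from batch to batch. Count the spores, because losing DPA can change how many make up an OD600 unit. From each batch, take two 1 ml portions of about twenty million spores each. One boils for an hour while its partner sits at 37°C. Spin them, read both supernatants, and subtract unboiled from boiled. Show me all three numbers.

Suppose the mutant starts high and barely rises. That could be interfering material, or it could be DPA that has already leaked, which is why you confirm with terbium. Put 10 microliters of each supernatant into 115 microliters of Tris-buffered saline, with and without 800 micromolar terbium chloride. Wait fifteen minutes, excite at 270, and record at 545. Make your standards in that same buffer, as phosphate can suppress the signal.

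Staying in the linear range, take the boiled concentration minus the unboiled, multiply by extract volume, and divide by spore number. If the two assays conflict, believe terbium, provided you can recover DPA added to the extract. Strong fluorescence without boiling suggests leakage or early germination.

And those bright, viable spores? DPA-less spores can look like that, so test for lower density and poor survival in wet heat. If DPA is missing, sporulate again with 100 micrograms per ml in the medium. Rescue points to synthesis, while failure only hints at uptake.

We know this background from Clostridium difficile mutants, and its source and reach are unsettled. Your mutant may be perfectly normal, and these controls are how you find out.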